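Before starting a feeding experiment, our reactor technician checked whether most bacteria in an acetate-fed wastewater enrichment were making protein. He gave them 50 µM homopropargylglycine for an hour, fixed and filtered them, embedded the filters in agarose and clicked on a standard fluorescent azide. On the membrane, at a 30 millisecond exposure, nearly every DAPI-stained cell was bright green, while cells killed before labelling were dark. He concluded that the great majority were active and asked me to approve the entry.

I approved it. His sequence becomes a problem when labelling is so weak that cells sit near the detection threshold, as with slow communities given nanomolar substrate and photographed for seconds. There, the background from agarose and membrane, together with the lower efficiency of standard azide, turns active cells into apparent negatives. The remedy is to click with picolyl azide before embedding and move the cells onto gelatine-coated glass.

Here nearly every cell was already bright at 30 milliseconds. There is no sizeable group of dark cells in which missed activity could be hiding, and greater sensitivity could not overturn his conclusion. The dark killed controls also show that the signal is not simply dye sticking to cells.

He should finish the record in the normal way, scoring at least 800 DAPI-stained cells per replicate at one unsaturated exposure. With a threshold leaving under 2% of killed cells positive, he can report the percentage carrying both signals. The existing filters are adequate, and the feeding experiment can begin.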